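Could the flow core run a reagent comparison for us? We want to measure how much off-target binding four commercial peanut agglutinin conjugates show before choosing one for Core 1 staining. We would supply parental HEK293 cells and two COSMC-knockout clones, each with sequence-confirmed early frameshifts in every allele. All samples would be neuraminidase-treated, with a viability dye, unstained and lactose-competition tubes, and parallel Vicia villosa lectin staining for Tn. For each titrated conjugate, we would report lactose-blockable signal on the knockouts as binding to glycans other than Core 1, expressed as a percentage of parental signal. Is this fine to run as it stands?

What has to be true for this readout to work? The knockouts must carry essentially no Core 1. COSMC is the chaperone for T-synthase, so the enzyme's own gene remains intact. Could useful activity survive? Nothing here excludes it. Frameshifts establish that COSMC is gone, but some enzyme might still fold without it. Even a little Core 1 matters, because the faint knockout signal is the very thing you are reporting.

According to limited experimental evidence, complete COSMC knockouts in HEK293 can keep weak peanut agglutinin staining that is probably real Core 1. A homolog, COSMC2, appears to act as an inefficient backup chaperone.

Would more clones or deeper sequencing help? No, every clone would share that backup. Lactose blocks binding to Core 1 and other galactosides alike, and Vicia villosa staining would be bright even with incomplete truncation. You could therefore overstate off-target binding and penalise the conjugate that best detects sparse Core 1.

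So I would not run it as it stands. Add a C1GALT1 knockout in the same HEK293 background, treat and stain it identically, and calculate off-target binding from its lactose-blockable signal. Describe Core 1 in the COSMC clones only as strongly reduced.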